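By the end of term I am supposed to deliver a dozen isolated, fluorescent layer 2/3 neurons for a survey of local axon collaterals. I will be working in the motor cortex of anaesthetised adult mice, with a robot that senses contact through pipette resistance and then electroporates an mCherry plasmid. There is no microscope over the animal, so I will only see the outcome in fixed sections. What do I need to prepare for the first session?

Most people would reach for ACSF, and so would I, since the tip sits outside the cell. But in blind mouse electroporation, ACSF and saline find neurons and fail to label them. Good spikes would reassure me right up until I looked at empty sections.

I need potassium gluconate internal solution, which does give labelled neurons in motor cortex. My recipe is 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, adjusted to pH 7.3 and 290 mOsm. The plasmid goes in at 0.1–0.2 µg/µl with Alexa-594 at 250 µg/ml, followed by filtration at 0.2 µm.

Could I simplify it? Mouse neurons might cope badly with disturbed ion gradients while their membranes are permeable, but the benefit could instead lie in conductivity, buffering or nucleotides. The whole recipe covers all of these, so I will leave nothing out.

At roughly one labelled cell per six penetrations before tuning, I will schedule about seventy penetrations across the animals and fill every pipette with the complete solution.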